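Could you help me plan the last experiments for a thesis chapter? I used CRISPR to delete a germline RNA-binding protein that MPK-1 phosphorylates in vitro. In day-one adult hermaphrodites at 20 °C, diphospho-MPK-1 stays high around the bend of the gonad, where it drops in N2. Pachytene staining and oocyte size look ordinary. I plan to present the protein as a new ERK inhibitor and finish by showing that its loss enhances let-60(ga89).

Be prepared for that cross to show suppression. Your mutant resembles rskn-1, whose loss leaves extra phosphorylated MPK-1 at the bend while reducing output as judged by oocyte growth. Ras is thought to shrink oocytes by acting in early pachytene, where you see no change. A substrate could both relay the signal and feed back on it, although that explanation is unproven.

Put most of your effort into two crosses, one to let-60(ga89) and one to weak mpk-1. Measure oocytes in the doubles, singles and N2 at both 20 and 25 °C. If your deletion restores size in the Ras background and further enlarges the mpk-1 oocytes, the protein promotes this output. The opposite results would support your inhibitor model.

While the crosses grow, prelabel each genotype with a different marker antibody, stain them in one pool, and image one slide using N2 to set exposure. Score early pachytene, midpachytene, the bend and proximal oocytes individually. Finally, examine phospho-HTP-1 and look for pachytene nuclei beyond the bend, which would fit weakened signaling.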